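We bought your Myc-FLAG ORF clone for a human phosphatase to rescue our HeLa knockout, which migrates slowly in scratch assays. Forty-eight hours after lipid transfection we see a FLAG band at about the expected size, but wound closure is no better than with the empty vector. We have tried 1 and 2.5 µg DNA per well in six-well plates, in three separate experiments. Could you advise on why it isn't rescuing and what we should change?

The most likely reason is that too few cells express the phosphatase at a useful level. A FLAG band can come from a minority of strongly expressing cells, whereas wound closure depends on the whole edge, so more DNA is unlikely to help.

We suggest first staining a scratched monolayer for FLAG at the end of the assay, which shows both the fraction of positive cells and where the protein is. Then consider these causes in order:

1. Expression is patchy or excessive. If fewer than about 70% of cells are positive, select a stable pool (typically 400 to 800 µg/ml G418 for a neomycin vector, set by a kill curve) or use lentivirus. Aim for near-endogenous levels, ideally with an inducible promoter, since excess phosphatase can itself impair migration. For a quick answer, cotransfect GFP and track individual green cells against empty vector controls.
2. The tag interferes. Check your vector map, as Myc-FLAG is usually C-terminal. That blocks prenylation of the PRL phosphatases, for example, and can mask PDZ-binding motifs. If localisation is wrong or a known substrate stays hyperphosphorylated, restore the native stop codon and use untagged or N-terminally tagged protein.
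3. The isoform is wrong. Compare the clone's accession with the transcript expressed in HeLa, since splice forms can localise differently.
4. The slow migration is unrelated to the knockout. HeLa clones vary considerably, so test two independent knockouts or siRNA in the parental line. If these migrate normally, your clone is the likely problem.

If your cells still express Cas9 and the guide, they may also cut the ORF, so introduce silent changes at the target site before making stable lines.

For the next assay, include parental cells and ideally a catalytically dead mutant, and use low serum or mitomycin C to limit proliferation. Should the insert differ from its datasheet, please send us the order number and sequence reads.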